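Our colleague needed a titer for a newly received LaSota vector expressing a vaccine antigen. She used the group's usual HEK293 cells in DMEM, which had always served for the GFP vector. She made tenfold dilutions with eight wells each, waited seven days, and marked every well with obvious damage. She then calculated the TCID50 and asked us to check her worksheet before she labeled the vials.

An infected well can look almost normal, and how normal depends on the construct, the cells and the medium. Her arithmetic may therefore be perfect and her titer still too low. On HEK293, an antigen vector may produce only isolated rounding, even though the GFP vector is easy to score. In her layout, every positive she overlooked removed 0.125 log10, about a quarter of the estimate. DF-1 would be no rescue, since it may show no change at all.

We recommend repeating the assay on Vero, where infection is more conspicuous.

1. Put 15,000 adherent Vero cells in each well, in 100 µL of serum-free VP-SFM supplemented with glutamine.
2. The following day, exchange the medium for 100 µL of diluted virus with 1 µg/mL TPCK-trypsin. Mocks receive the same trypsin, and the vaccine construct serves as the positive control.
3. Keep the plates at 37°C and examine them on days 4 and 7. Count wells with rounded-cell aggregates or monolayer disruption that the mocks lack. The aggregates may be smaller than those she knows from GFP.
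4. Apply log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The last fully positive dilution is 10^−x, d is the log10 dilution factor, S totals the positive fractions from that dilution onward, inclusive, and V is 0.1 mL.
5. After scoring, add 100 µL of Alamar blue diluted 1:10 in PBS. Four hours later, take A570 minus A600. Infected wells remain blue and read low, so place the cutoff beneath all mocks.

The preference for Vero rests on sparse evidence that does not separate cell effects from medium effects. She should test this stock on triplicate plates of each candidate combination, expecting variation of roughly a third, and keep the one with early, clear damage, the highest titer and healthy mocks. Confirming antigen expression requires a separate, antigen-specific assay.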